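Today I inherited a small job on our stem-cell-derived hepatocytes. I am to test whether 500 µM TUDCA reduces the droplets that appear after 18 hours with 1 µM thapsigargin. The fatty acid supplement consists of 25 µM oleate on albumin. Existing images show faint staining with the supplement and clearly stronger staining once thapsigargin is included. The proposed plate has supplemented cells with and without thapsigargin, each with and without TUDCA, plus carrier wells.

I should run the plate as proposed and compare the thapsigargin wells with and without TUDCA directly. I would want a palmitate series if this were a cocktail pushed to maximum steatosis. At around 200 µM palmitate, fatty acids generate much of the signal themselves, and chaperone rescue can disappear altogether. Our supplement contains only a little oleate, however, and the images already show that thapsigargin adds a clear increment. There is no palmitate load to reduce.

I will keep the oleate, because the cells need some substrate to make measurable droplets. TUDCA goes on first, each group gets triplicate wells, and I will read lipid per cell at 18 hours. Nuclear counts will reveal any cell loss, while sister wells harvested at about 4 hours will show whether CHOP and spliced XBP1 came down.

If lipid and stress markers both fall across independent experiments, I will report support for an ER stress contribution under these conditions, noting that TUDCA has other actions. I can book the imager now.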